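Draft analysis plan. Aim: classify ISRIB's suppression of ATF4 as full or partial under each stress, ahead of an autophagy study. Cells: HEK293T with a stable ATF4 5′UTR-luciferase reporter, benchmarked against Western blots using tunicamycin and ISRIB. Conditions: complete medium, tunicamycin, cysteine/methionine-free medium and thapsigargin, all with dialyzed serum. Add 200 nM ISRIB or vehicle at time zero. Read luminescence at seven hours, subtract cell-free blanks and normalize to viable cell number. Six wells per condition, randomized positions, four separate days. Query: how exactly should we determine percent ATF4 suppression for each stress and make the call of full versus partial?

The natural calculation is the fraction of stress-induced signal that ISRIB removes, which works as long as light tracks ATF4 protein. Randomization, blanks and viable cell normalization handle plate effects and cell loss, and dialyzed serum keeps the starvation real. Your tunicamycin benchmark should reasonably extend to thapsigargin, since both act through PERK. ISRIB can lose effectiveness when eIF2α phosphorylation is very high, but that would be true partial suppression at that dose.

I'm less comfortable extending the benchmark to cysteine/methionine-free medium. Removing methionine limits initiator tRNA charging as well as elongation, so it can change both start site selection and the cell's ability to make luciferase. The reporter also lacks native ATF4's transcriptional control and rapid, regulated degradation. Over seven hours, luciferase and ATF4 could therefore diverge considerably. A weak reporter signal might fall to baseline with ISRIB and look like full suppression while substantial ATF4 protein persists. Dividing by cell number wouldn't correct that. I can't be sure of the size or direction of the error, but it could plausibly change your call.

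So I would use luminescence for the two ER stresses and base the starvation call on quantitative blots of endogenous ATF4 at seven hours, with and without ISRIB, normalized to total protein and run alongside complete medium and tunicamycin samples.

For either readout, average the replicates within each day. Percent suppression is 100 times the difference between stress with vehicle and stress with ISRIB, divided by the difference between stress with vehicle and complete medium with vehicle. Calculate it only where induction is clearly above baseline, then take the mean and 95 percent confidence interval across the four days. Fix a threshold beforehand, say 90 percent. Call suppression full if the interval lies above it, partial if it lies between zero and that threshold, and unresolved otherwise, letting the blot decide for cysteine/methionine starvation.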